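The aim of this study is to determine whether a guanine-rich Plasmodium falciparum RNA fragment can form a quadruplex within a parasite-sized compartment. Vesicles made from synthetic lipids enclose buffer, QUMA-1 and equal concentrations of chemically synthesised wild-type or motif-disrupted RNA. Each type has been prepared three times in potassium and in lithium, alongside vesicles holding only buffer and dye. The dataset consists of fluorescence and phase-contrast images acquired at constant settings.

The primary outcome will be mean fluorescence over the whole vesicle, which will be attributed to RNA after blank subtraction. The equivalent measurement in fixed parasites would require DNase and RNase controls, because nuclear DNA appears to account for much of their staining. These vesicles are assembled from defined components that include no DNA. No digestion arm or adjustment for DNA is therefore planned.

Vesicles will be outlined in phase contrast, excluding any that overlap or lie out of focus. The mean intensity of similarly sized dye-only vesicles in the corresponding salt will be subtracted, which accounts for free and membrane-associated dye. Corrected values will be averaged within each preparation, and preparations will serve as the independent replicates.

The main contrast will be (wild type in potassium − wild type in lithium) − (mutant in potassium − mutant in lithium), reported with its confidence interval. A clearly positive value will be taken as support for motif-dependent quadruplex formation inside vesicles. No estimate of folding in living parasites will be made.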